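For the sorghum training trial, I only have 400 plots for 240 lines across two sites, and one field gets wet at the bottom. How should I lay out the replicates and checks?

Use a partially replicated design with 200 plots per site, since genomic training gains more from extra lines than from extra replicates.

1. Put 80 lines at both sites and split the other 160 equally, balancing families across sites. That uses 160 plots per site.
2. At each site, give 24 lines a second plot, choosing different ones at each, to estimate error.
3. Use the remaining 16 plots per site for two checks, each appearing once in each of eight blocks of 25 plots.
4. In the wet field, run blocks along the contour so that the wet ground has its own blocks. Spread families across blocks, and put a line's two plots in different ones. FielDHub or DiGGer can generate partially replicated layouts.
5. Record every plot's row and column, and analyse both sites together with genomic relationships, spatial trends and separate error variances.

Score waterlogging after heavy rain and count stands, so you can adjust for wetness or exclude failed plots. If the bottom regularly drowns the crop, sow it to filler and give up duplicate plots before lines.

If the genotypes won't be ready for the analysis, increase the overlap to about 100 lines and cut duplicates to 14 per site, since shared entries will then be your only link between fields.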